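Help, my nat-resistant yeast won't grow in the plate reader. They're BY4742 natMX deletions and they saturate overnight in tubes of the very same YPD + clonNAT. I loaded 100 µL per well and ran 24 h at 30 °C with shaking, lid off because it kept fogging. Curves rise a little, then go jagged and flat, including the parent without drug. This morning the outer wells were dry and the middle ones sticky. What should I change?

Your cultures dried out. An uncovered 100 µL well loses much of its volume over 24 hours of shaking at 30 °C, and the concentrating medium gives jagged, flat curves. The drug-free parent failed too, so clonNAT isn't the problem.

Put the lid back on and stop the fogging by setting the top heater 1 to 2 °C warmer than the bottom, if your reader allows it. Prewarm the plate, lid and medium. If it still fogs, coat the inside of the lid with 0.05% Triton X-100 in 20% ethanol, drain it and dry it in the hood. An optically clear, gas-permeable seal is a good fallback.

Use 150 to 200 µL per well, fill the outer wells with sterile water, and keep samples and medium blanks in the inner 60. Start at an OD600 of about 0.05 to 0.1 and read every 10 to 15 minutes, shaking well before each read, since unevenly settled yeast also gives noisy traces.

Try one overnight run with the parent and one deletion, weighing the plate before and after to check for evaporation. You should see smooth curves, with the parent doubling in roughly 90 minutes. If the wells stay full and the lid clear but the traces remain jagged, adjust the shaking.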